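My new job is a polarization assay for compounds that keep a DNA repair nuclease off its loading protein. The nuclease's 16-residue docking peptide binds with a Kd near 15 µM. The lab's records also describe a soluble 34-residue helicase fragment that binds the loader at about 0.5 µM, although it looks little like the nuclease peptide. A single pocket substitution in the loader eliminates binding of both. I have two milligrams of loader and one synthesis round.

One substitution eliminates both interactions, and that is the detail to build on. Provided the mutant still folds, the helicase probably uses the nuclease's pocket, and it binds thirty times more tightly. Their poor overall resemblance matters little, because a few anchor residues can define a docking motif.

If I labeled the nuclease peptide, 1 µM loader would bind only about 6% of it. Half binding would take around 15 µM, exhausting my supply and making inhibitors look weaker. I would also be staking my only order on the peptide staying soluble with a dye.

My plan is therefore as follows.

1. I will check the other known partners for a better ligand of this pocket. Failing that, I will order the helicase fragment with fluorescein, keeping all 34 residues because those boundaries are known to work. I will order the nuclease peptide unlabeled.
2. I will spin the dissolved tracer and check that its fluorescence stays in the supernatant, since its tolerance of the dye is untested. Then I will measure Kd with a loader construct whose pocket is exposed.
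3. I will calculate total loader as Kd × f/(1 − f) + f × L, for bound fraction f and total tracer L. If Kd stays at 0.5 µM, half binding of 0.06 µM tracer needs 0.53 µM loader.
4. I will titrate nuclease peptide to about 300 µM, twenty times its expected inhibition constant, watching that it stays dissolved. I need a sigmoidal fall toward free-tracer polarization to accept the helicase as a substitute. That displacement becomes my positive control, and fitting the full competitive equilibrium gives the affinity that IC50 alone would misstate.
5. I will check the affinity ranking without labels, but take working concentrations from polarization, rechecked in plates with DMSO.
6. I will confirm hits by nuclease pull-down.

Competition will show mutually exclusive binding without proving identical contacts. My hits may block the helicase too, and I could miss compounds that affect only the nuclease.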